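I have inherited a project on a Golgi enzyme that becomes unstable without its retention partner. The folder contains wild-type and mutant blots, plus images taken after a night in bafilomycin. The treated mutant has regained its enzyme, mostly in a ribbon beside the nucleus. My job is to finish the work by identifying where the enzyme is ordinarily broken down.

The overnight exposure is what catches my eye. Bafilomycin raises Golgi pH as well as lysosomal pH, so that ribbon could be enzyme that was unable to leave. The restored band does not help me either, since stopping transport and stopping digestion would both produce it. An exit block is only an inference and differs among cell lines, so I need evidence from these cells without the drug.

I will purify lysosomes magnetically from both genotypes, using a day of dextran-coated magnetite uptake, a day of chase and detergent-free homogenization. Golgi and endoplasmic reticulum markers will tell me how clean they are. I must keep the low-molecular-weight end of the blot, where I might catch fragments that imaging missed.

What if digestion is fast? Then the mutant could show less lysosomal enzyme than wild type despite delivering more. I therefore need matched cultures given E64d, leupeptin and pepstatin A for their last 24 hours. I will normalize to LAMP1 and stain both sets too. A mutant-specific gain would support delivery, whereas no gain would leave me undecided.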